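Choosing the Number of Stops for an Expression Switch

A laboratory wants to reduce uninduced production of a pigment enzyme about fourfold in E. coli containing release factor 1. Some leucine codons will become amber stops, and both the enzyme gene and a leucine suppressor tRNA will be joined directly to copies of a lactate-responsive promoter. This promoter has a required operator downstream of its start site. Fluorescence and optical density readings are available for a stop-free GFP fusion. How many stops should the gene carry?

No number of stops will give a useful switch unless the suppressor works. As drawn, its transcript begins with operator RNA, which can eliminate activity despite the host's RNase P. Every variant could then appear tightly repressed yet fail to turn on.

Correct this first by inserting a hammerhead ribozyme between operator and mature tRNA. Pair its 5′ arm with the tRNA's first several bases, and position cleavage directly before the first, with nothing intervening. Supply a processable trailer and a terminator. Because the remedy is not established across promoters and tRNAs, verify it against ribozyme-free, catalytically dead and constitutive controls, with and without lactate.

Next, build variants with one, two and three stops. Expect severalfold less leak at the cost of roughly half the induced output. Around ten stops can reduce leak much further but sacrifice most of the signal. Using fluorescence per optical density, calculate two ratios.

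- Leak reduction equals the uninduced stop-free signal divided by the uninduced variant signal.
- Retention equals the induced variant signal divided by the induced stop-free signal.

Select the fewest stops that reach fourfold leak reduction, and confirm that retention is adequate.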